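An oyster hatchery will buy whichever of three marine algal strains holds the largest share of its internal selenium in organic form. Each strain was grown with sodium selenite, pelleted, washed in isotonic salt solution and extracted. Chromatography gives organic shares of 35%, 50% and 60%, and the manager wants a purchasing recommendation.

An extract contains organic selenium O, internal selenite I and external selenite E, so the apparent share is O/(O + I + E). Salt solution can leave surface selenite behind, and differences in E could reverse the ranking.

Shrinking E while preserving O calls for a likely competitor for those surfaces, phosphate. Before choosing, wash fresh cells three times by centrifugation in cold 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate, pH 7.5. Strains may respond differently, so extract portions after each wash. Rank them once selenite per cell plateaus with O unchanged.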